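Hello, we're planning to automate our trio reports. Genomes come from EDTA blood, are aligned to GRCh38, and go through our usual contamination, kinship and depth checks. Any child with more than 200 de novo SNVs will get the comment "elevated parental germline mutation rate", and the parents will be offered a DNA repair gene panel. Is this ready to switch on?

Your rule treats failure to find something in one specimen as proof that its donor lacks it. That breaks down whenever the specimen has suffered a loss that the rest of the body escaped.

A parent's blood can be dominated by a clone missing part of a chromosome. Children inheriting the intact version of that haplotype then seem to have hundreds of mutations, and the trio can pass all your checks. You would alarm families whose germline rates are normal.

Since this often explains extreme counts, have the threshold hold the report for review. The reviewer should plot the calls by position and, if they cluster, look for loss of heterozygosity in either parent across that region. A second parental tissue can settle doubtful cases. Mask the affected region and recount, and if the total then fits the parents' ages, omit both the comment and the panel.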